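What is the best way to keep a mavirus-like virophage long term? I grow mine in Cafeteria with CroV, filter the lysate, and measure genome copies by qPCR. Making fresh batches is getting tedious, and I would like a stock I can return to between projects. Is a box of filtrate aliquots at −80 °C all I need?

Free particles reportedly lose infectivity when frozen, so bank cells carrying the integrated virophage. Remove CroV with two 0.22 µm filtrations, then inoculate a host lacking inducible virophages. After a week without CroV, clone by dilution, identify carriers by qPCR, and cryopreserve them.

For inoculum, thaw a clone and induce it with CroV. The yield is usually small, so amplify once in unmodified host, using multiplicities of 0.1 for CroV and at most 0.01 for virophage. Evidence on storage is thin, so test recovery from one vial before depending on the rest.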